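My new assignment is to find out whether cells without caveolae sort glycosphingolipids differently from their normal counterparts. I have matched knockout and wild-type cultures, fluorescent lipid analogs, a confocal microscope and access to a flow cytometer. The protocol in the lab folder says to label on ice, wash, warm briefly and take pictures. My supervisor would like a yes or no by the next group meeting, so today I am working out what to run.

A quick run would probably have me answer no, even if the defect is real. With only about a twentieth of caveolin on endosomes, this looks like a slow side route, easily hidden during 15 minutes of uptake. I need to strain it with a sustained supply, which a cold pulse lacks however long I chase.

I will therefore feed 5 µM BODIPY-lipid on albumin for 3 hours, wash, and chase for 1 hour, all at 37 °C. Just before live imaging, I will add 20 nM LysoTracker Deep Red. After removing background, I will take masked lysosomal BODIPY over total BODIPY per cell, with a channel shifted beyond one spot's width as my chance baseline. Flow will show whether knockouts retain more. The folder protocol, with an ice-only sample, becomes the control where I expect agreement.

If puncta appear, I will try 5 µM unlabeled GM1 with 0.2% albumin for 3 hours and stain with 0.5 µM Nile red to exclude a fluorophore effect. Results elsewhere are mixed, so I must confirm mine across several clones.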